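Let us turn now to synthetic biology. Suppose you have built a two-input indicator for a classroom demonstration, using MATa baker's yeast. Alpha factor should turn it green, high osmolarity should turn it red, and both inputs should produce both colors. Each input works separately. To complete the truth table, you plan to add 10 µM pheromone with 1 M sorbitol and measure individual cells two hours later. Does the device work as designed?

Before you try that, swap the sorbitol for 0.75 M KCl. With pheromone present, sorbitol can kill about one cell in three, while KCl usually spares well over nine in ten. Dead cells can shine red and they stop making green, so you could end up redesigning a perfectly good circuit. Those proportions may not hold in your strain, so give it both inputs, add 0.01% methylene blue to a sample, and count the share that stains. Then score your truth table on living cells, identified without using either output color.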